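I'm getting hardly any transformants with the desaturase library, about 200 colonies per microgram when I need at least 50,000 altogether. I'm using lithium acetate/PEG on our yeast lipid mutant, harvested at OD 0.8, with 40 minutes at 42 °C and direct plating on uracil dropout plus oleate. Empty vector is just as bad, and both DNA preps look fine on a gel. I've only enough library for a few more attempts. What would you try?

My best bet is that your lipid mutant is dying during heat shock. Using empty vector, compare 10, 20 and 40 minutes at 42 °C, with wild type alongside. Plate dilutions on YPD plus oleate before and after treatment to measure survival.

- If survival is poor, shorten the shock or try 37 °C, then recover for two hours in YPD plus oleate. Supplement the starting culture too.
- If the mutant survives but few colonies appear, check that an existing transformant grows on your selection plates. Use fresh oleate dispersed with 1% Tergitol NP-40.
- If wild type also fails, replace the PEG and use freshly boiled carrier DNA.

Fall back on electroporation with 1 M sorbitol. Once efficiency improves, pilot 100 ng of library, then pool enough parallel reactions to exceed 50,000.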